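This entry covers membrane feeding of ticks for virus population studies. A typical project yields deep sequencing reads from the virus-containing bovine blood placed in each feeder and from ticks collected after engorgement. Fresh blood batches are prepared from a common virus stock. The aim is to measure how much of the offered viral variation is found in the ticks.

Feeder reads come from RNA that sat in blood before being copied. Guanine oxidized there can appear as G>U, so a direct comparison may show ticks losing variants that never existed. The evidence comes from limited mosquito work, with oxidation only inferred, so check before correcting.

1. Call samples individually at matched depth and keep rare variants, because the excess lies at low frequency.
2. Count all twelve substitution types in genome orientation, since merging G>U with C>A blurs the signal. Calculate each X>Y rate as Y bases at consensus X sites over total depth there.
3. Compare every blood batch with co-sequenced ticks and map the calls. This matters most, because blood-free controls cannot reveal the damage. Suspect scattered G>U enriched only in feeders. Leave comparable spectra alone.
4. Replace an affected baseline with an unaffected same-stock batch or sequenced stock, which preserves real variants. Otherwise, exclude G>U in the affected frequency range from feeders and ticks equally, flagging it as uncertain.
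5. Report diversity with and without G>U, so readers can see whether batches converge and the tick difference persists.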